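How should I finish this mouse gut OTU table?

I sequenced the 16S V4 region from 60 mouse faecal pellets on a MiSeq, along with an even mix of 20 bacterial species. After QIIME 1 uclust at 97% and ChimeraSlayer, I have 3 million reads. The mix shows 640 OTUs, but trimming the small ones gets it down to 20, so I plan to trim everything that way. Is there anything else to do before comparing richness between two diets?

Best answer: Don't carry that trimming over to the mice. Each mock member is abundant and survives a harsh cutoff, whereas many real gut bacteria are rare and would disappear.

Your 640 OTUs point to the pipeline. Uclust can leave hundreds of spurious OTUs, including chimeras that ChimeraSlayer misses. Remove PhiX and other non-16S reads, then rerun with UPARSE, mothur or a denoiser, which usually leave far fewer.

Next, drop OTUs with one or two reads overall, and provisionally those below 0.005% of all reads. At your current total, that is 150 reads summed across samples. With diet labels hidden, tabulate the OTUs left in every pellet and the mock at several cutoffs on either side. The default is only a convention, so lower it if it deletes credible OTUs abundant in a few mice.

Confirm that all 20 species are recovered and inspect the extras. Mosaics of the references indicate chimeras, while matches to mouse libraries suggest contamination. Finally, rarefy to equal depth and see whether the diet difference holds across cutoffs.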